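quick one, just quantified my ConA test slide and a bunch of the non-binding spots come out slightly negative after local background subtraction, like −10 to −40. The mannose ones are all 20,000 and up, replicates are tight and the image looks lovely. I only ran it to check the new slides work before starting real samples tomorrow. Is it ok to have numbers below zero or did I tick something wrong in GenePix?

Yes, that's fine, and it doesn't suggest you ticked anything wrong. GenePix subtracts the background around each spot from the signal inside it. When nothing binds, those two numbers are nearly equal, so noise leaves some results just below zero. Printed spots can also be slightly darker than the surrounding surface because they pick up less nonspecific material. Against mannose signals of 20,000 and up, −10 to −40 is effectively zero.

Keep the negative values in your raw data and when averaging replicates. If you later need logs or ratios, apply one consistent floor near the noise level, so that tiny denominators don't produce huge fold changes.

Your slides have passed the check, so go ahead tomorrow. Save today's scan and settings as a reference for this batch, and include a detection-only well with the real samples if they need a secondary.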